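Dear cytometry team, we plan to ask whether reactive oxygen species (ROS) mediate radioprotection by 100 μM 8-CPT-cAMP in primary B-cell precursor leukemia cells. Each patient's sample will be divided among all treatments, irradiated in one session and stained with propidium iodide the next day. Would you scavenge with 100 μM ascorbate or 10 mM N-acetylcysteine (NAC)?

Dear colleagues, most people would worry about variation between patients, but each of your samples supplies its own controls. Consider instead that you will infer a pathway from what disappears when one compound is added. Any other way that compound can erase the effect gets counted too. Protein chemists meet this with an inhibitor of cluster formation on amyloid fibrils: it also disarms clusters formed in solution, making them seem fibril-born.

Protection can likewise be erased by adding a new cause of death. NAC and 8-CPT-cAMP, each tolerated singly, jointly trigger heavy apoptosis in this leukemia with no irradiation at all. Scavenging doesn't appear to be responsible, yet you would read the result as ROS dependence.

Please use ascorbate. Preincubate for one hour, add the analog, and wait 45 minutes before irradiating. Bring us irradiated and unirradiated tubes of vehicle, analog, ascorbate and the mixture. Book CellROX Green measurements for two hours after irradiation to verify scavenging. At 24 hours we will read the unirradiated mixture first, and assess protection only if it shows no excess death over the single treatments.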